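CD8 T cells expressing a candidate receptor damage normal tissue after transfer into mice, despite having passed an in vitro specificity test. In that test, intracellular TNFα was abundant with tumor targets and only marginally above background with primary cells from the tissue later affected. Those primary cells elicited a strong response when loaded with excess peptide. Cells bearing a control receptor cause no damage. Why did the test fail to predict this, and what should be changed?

The likeliest explanation is that the marginal TNFα signal was real recognition, and the test was read as negative. Degranulation and killing generally require fewer peptide-MHC complexes than cytokine production does, so a normal cell presenting little antigen can be killed while eliciting almost no TNFα. The peptide-loaded control showed only that those cells can present abundant peptide, not that the assay detects natural levels.

I would make the degranulation marker CD107a the main readout, with TNFα alongside. Add the antibody at the start of a five-hour coculture, then monensin plus brefeldin A after an hour. CD107a reproducibly above background counts as self-reactivity even without TNFα. It is uncertain how often TNFα misses such receptors, so retest any others it cleared.

To confirm killing, coculture for 24 to 72 hours at effector-to-target ratios from 1:1 to 10:1 and follow target death by imaging. Include the control receptor and MHC class I blockade in both assays, and titrate peptide on antigen-negative targets to compare each readout's threshold.

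The second possibility is that the cultured cells underrepresent the tissue. Inflammation raises MHC and changes antigen processing, while culture can lose the antigen or the vulnerable cell type. Test fresh isolates or organoids, with and without 24 to 48 hours of IFNγ pretreatment. Degranulation or killing with the original untreated cells implicates the readout, whereas a response only to fresh or pretreated cells implicates the target preparation.

Then knock out the intended antigen in those targets. If killing stops, the toxicity is on-target and calls for lower affinity or another antigen. If it persists, map the cross-reactive peptide. Should everything remain negative, retain mouse histology as the safety screen, with this receptor as its positive control.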